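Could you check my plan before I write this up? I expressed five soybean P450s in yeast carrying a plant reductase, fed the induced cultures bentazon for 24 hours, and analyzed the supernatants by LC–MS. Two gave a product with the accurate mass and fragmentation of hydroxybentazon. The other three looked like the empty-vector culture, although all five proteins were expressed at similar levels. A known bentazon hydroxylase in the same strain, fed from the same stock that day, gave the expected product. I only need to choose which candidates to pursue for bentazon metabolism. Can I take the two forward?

Yes, take those two forward. Blank cultures become misleading when the assay cannot reveal turnover of the particular herbicide. Nicosulfuron can give nothing in living yeast despite being oxidized by microsomes, while pinoxaden and clodinafop can behave the opposite way. Neither confirmed expression nor a control on another compound would exclude that problem.

Your known hydroxylase, however, converted bentazon itself, in the same strain and format as your candidates. That shows the herbicide reaches the enzyme and its product can be detected in the medium. You have no need to prepare microsomes for this decision.

Finish the analysis in the ordinary way. Overlay each candidate's product trace on the empty-vector trace, and compare the retention times and spectra with those from your positive control. Report two candidates as oxidizing bentazon and three as giving no detectable product under these conditions, stating the dose and feeding time. Keep the conclusion qualitative, because a day-long culture demonstrates turnover but does not provide a specific activity.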